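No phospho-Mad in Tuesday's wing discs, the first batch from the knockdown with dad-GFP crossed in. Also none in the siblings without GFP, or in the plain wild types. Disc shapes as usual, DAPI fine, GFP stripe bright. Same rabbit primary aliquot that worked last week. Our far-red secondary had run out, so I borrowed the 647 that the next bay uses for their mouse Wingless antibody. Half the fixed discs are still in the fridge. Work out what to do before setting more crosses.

The borrowed secondary is almost certainly the problem. It detects their mouse Wingless antibody, so it's anti-mouse and won't recognize my rabbit primary. The blank wild types point away from the knockdown and reporter, and the bright dad-GFP stripe says Dpp signaling is active.

1. I'll read the tube's label to confirm the target species, then find or order an anti-rabbit 647. An anti-rabbit 568 or 594 would also work alongside GFP.
2. I'll stain some of the refrigerated discs, including wild types, with the same primary at my usual dilution overnight at 4°C. After washing, they get secondary at about 1:500 for two hours at room temperature.
3. If any of Tuesday's stained discs are recoverable, I can wash them and add anti-rabbit directly for a same-day answer, since the primary should still be bound.
4. I'll image wild types first with last week's settings, looking for the usual two peaks flanking the A/P boundary.

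If those are still blank, I'll check the far-red channel with a slide that worked before, then stain freshly fixed wild types with old and new primary aliquots to separate fixation from antibody failure.

Nothing here calls for new crosses. I'll keep the current ones going and judge the knockdown once the controls stain.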